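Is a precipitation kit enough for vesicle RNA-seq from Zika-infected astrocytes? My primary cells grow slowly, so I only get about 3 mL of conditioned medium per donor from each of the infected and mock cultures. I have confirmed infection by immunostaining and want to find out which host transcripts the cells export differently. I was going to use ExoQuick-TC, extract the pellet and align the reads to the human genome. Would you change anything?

Precipitating directly and keeping the human reads is the common route, but it brings virions into your infected pellets. Their genomes consume sequencing depth, and any host RNA travelling with them will pass for vesicle cargo. A plain RNase digest cannot reach inside them.

Use heat with the RNase already in the tube. Flavivirus particles rupture more easily than vesicles, exposing their RNA to the enzyme. Heating without it can give you zero plaques while viral RNA lingers.

Clear the medium for an hour at 5,000 × g and 4°C. Add 1 U/mL RNase A, without detergent, then hold at 56°C for an hour. Remove denatured protein at 3,000 × g for 15 minutes at 4°C and precipitate the supernatant. Drain well and lyse directly in strong denaturant. Treat mocks identically, or handling will masquerade as infection.

This is an extrapolation from West Nile virus, so first test untreated, heat-only and fully treated pellets by plaque assay and RT-PCR, under your normal containment. Some cargo may be lost, so check vesicle integrity and a few host RNAs too.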